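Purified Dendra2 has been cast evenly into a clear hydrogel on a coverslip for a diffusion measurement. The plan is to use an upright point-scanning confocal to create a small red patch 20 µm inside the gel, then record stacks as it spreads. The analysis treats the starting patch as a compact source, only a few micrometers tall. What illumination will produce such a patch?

Convertible protein fills the beam path above and below the focus. Every plane receives about the same total power, so 405 nm conversion, being proportional to intensity, leaves an elongated mark. Primed conversion requires blue and then red absorption within milliseconds, so its rate should roughly follow I(blue) × I(red). That product falls steeply away from focus, which probably explains the confinement without beam-separating optics. Therefore, use NA 1.30 and scan at about 2 µs per pixel with simultaneous 473 nm (2–4 µW) and 635 nm (1–2 mW). Expect a height near 4 µm before diffusion, and check it with an immediate stack.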